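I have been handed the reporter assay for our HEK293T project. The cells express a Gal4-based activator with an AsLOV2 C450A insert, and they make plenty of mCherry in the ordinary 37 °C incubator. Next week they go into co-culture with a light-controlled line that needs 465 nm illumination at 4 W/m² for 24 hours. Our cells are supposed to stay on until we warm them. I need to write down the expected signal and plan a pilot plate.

My first thought is to write "unchanged," since C450A removes the cysteine that bonds to the flavin. But I can only count on that for brief handling. Over hours of blue light, the mutant can reach a lit-like state anyway, probably through flavin photoreduction.

So I need the dose. Irradiance times time is 4 W/m² × 86,400 s, or about 350 kJ/m². That is enough to turn off such hybrids in E. coli, even with good aeration. Our activator works in darkness, so my prediction is low output under the LEDs, before any warming. I will pencil in roughly tenfold less new reporter, borrowing the size from the thermal response. The light evidence comes from one bacterial transcription factor and one regime, so the pilot has to settle what our cells do.

I will plate our cells alone in three conditions: dark at 37 °C, illuminated at 37 °C and dark at 41 °C. Treatment should begin before much mCherry accumulates, or old protein will mask the change. Each condition gets the hybrid, the activator without its insert to show general light or heat damage, and the reporter without an activator to give background. I will put a probe in a lit well, because a few degrees from the LEDs could produce the same drop.

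For analysis, I will divide fluorescence by cell density and then divide the dark 37 °C value by each treated value. If the hybrid sinks toward background while the insert-free activator stays high and the medium holds its temperature, I will call it light switching.

I also want exposures of 1, 4, 12 and 24 hours, all read together, since I do not know the threshold. Unless the hybrid stays on for the full schedule, I will tell the team that the heat-switch experiment needs its own dark plate.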